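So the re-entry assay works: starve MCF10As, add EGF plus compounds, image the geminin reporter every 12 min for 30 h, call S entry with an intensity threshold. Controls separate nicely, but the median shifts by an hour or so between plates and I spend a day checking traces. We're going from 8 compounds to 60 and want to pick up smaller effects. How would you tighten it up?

I'd compare every compound with controls on its own plate and replace the fixed threshold with a call based on each trace's shape. Brightness differences shift threshold crossings, so this could reduce both the drift and the checking.

1. Start with your existing movies. Measure time from EGF addition using image timestamps, since variable setup delays could explain the whole hour.
2. Subtract local background and fit a flat baseline followed by a rise, calling onset at the bend and requiring about five frames of sustained increase. Validate against your hand-checked traces, then freeze the settings. If the plate shift shrinks, it was largely measurement.
3. Automatically flag track gaps, jumps in nuclear area and poor fits. Review those plus 50 or so random traces, blind to treatment, and watch exclusion rates by compound.
4. Scatter 8 to 12 vehicle wells across each 96-well plate, with a few no-EGF wells and a partially inhibitory palbociclib dose as a small-effect reference. Match DMSO, fill the outer wells with PBS, and keep seeding density, starvation length and EGF batch constant.
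5. Run each compound on three separate days in changing positions, aiming for a few hundred cells per well. Beyond that, more wells and days help more than extra cells.
6. Report both the delay relative to vehicle and the fraction entering by 30 h. Keep non-entering cells in cumulative entry curves as censored observations, or strong inhibitors can look deceptively mild. Analyse well summaries with plate as a block, and control the false discovery rate.
7. Label onset as APC/C-Cdh1 inactivation, since detectable DNA synthesis can lag it by about an hour in MCF10As leaving starvation. That lag cancels against vehicle unless a compound changes it, so confirm hits with EdU. For absolute S entry times, measure and add your own lag: end a movie with a 15 min EdU pulse, fix, bin cells by time since onset and find where median EdU rises above G1 background.

Before scaling up, run one plate of just vehicle and reference wells. A well-to-well SD of 30 minutes would make shifts of about an hour detectable in triplicate, before correcting for 60 comparisons. For smaller effects, pick hits generously and retest them with more replicates and a dose series.

If microscope time becomes limiting, screen by cumulative EdU, fixed when about half the controls have entered, and film only the hits.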